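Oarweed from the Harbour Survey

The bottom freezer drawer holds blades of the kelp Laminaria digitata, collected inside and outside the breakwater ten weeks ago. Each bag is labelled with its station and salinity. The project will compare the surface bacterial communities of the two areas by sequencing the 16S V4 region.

1. Shake thawed pieces in sterile phosphate-buffered saline with 1% BFR Peroxyvir (two hours, 25 °C, 180 rpm). Its detergents and enzymes free bacteria, whereas swabs rupture kelp cells and can increase chloroplast reads.
2. Spin at 300 × g for 15 minutes to settle host fragments.
3. Respin the liquid (10,000 × g, 10 minutes, 4 °C) to harvest bacteria.
4. Try QIAamp Fast DNA Stool extraction, because removing inhibitors outweighs yield and bead-beating soil kits can add chloroplast carryover.
5. Verify on triplicates with blanks, since evidence is limited.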